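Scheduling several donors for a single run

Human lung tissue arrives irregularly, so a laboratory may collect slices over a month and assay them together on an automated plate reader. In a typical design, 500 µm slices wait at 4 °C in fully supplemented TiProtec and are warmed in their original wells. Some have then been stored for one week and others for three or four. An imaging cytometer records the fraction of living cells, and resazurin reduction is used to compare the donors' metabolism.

For this design, prepare all the TiProtec without its iron chelators, deferoxamine and LK 614. Their metabolic cost is negligible at two weeks, but they can halve activity at three and leave only a fifth of the chelator-free level at four. The earliest donors would therefore seem unusually inactive. Live/dead imaging cannot reveal this bias, because weakly metabolizing cells may keep intact membranes. Since supporting evidence is sparse, verify the choice by assaying both formulations within donors, after rewarming, at the longest planned interval. Storage itself also lowers activity, so shorter, matched intervals remain preferable.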